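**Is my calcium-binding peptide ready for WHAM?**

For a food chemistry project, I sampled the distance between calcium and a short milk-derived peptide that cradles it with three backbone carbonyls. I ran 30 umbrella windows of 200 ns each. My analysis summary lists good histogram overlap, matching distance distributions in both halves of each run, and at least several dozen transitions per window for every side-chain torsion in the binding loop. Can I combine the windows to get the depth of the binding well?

An umbrella profile is valid only if the motions you left unbiased reach equilibrium within each window. At sites built from backbone groups, one motion that can fail this test is side-chain rotation, which may reposition a coordinating carbonyl even when the side chain faces away. With only an occasional flip, each window samples an accidental blend of rotamers, and a binding well can vanish. The remedy in that case is to map the ion with each rotamer restrained and then profile the torsion at fixed occupancies.

Your loop's torsions make dozens of transitions in every window, however. The rotamer populations therefore have time to adjust at each calcium distance, and your data already average over them. Restraining them would cost extra simulations and yield conditional curves that you would only have to recombine.

Go ahead and combine the windows in a single WHAM calculation after dropping the initial equilibration. Apply the usual radial correction by adding 2kT ln r to the raw distance profile, set the unbound plateau to zero, and report the well depth with uncertainty from block averaging.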